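If you studied honey, you would expect catalase, which destroys peroxide, to reveal exactly how much bacterial inhibition peroxide supplies. But the enzyme can also relieve inhibition by methylglyoxal, another ingredient, for reasons still unsettled. Whenever a reagent weakens two contributors, the one named on its label looks too important.

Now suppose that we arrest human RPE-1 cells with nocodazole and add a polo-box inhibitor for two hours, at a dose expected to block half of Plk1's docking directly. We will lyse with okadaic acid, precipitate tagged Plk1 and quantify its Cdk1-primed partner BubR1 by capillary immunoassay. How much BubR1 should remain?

Answering "half" assumes that the drug changes just one requirement for the signal, yet linked processes tend to fall together. Think of docking as the peroxide, and of priming by Cdk1, which Plk1 helps activate, as the methylglyoxal. Should both halve, only a quarter would remain, and we would overrate the compound.

In HeLa cells, BubR1 can lose a third to over half of its recovery without competition, even with these additives, probably through lowered Cdk1 activity. Labs don't all agree, and in RPE-1 cells we can only suspect it. So check whether BubR1 also leaves a verified compound-resistant bait. Then estimate the block from phosphorylated, self-primed PBIP1 per unit of wild-type bait, confirming that it stays level in the input and on the resistant bait.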